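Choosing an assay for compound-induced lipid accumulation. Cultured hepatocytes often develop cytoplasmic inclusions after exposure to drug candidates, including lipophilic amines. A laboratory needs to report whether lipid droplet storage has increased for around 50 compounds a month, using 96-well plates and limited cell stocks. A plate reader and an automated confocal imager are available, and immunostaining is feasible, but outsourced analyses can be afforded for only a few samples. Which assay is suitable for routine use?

I would use automated confocal imaging of a neutral lipid dye together with PLIN2 immunostaining, reporting the area of PLIN2-coated droplets per cell. Lipophilic amines often cause phospholipidosis, and the resulting lipid-filled lysosomes can take up lipid dyes. PLIN2 marks cytoplasmic storage droplets, and imaging needs few cells.

Seed collagen-coated imaging plates with about 10,000 to 20,000 cells per well for a hepatoma line, or 50,000 for primary human hepatocytes. Treat for 48 hours at three concentrations in duplicate, which takes about six plates a month. Each plate should include vehicle, 200 µM oleate on BSA as the storage control, and 10 to 20 µM chloroquine as the lysosomal control.

Fix in 4% formaldehyde for 15 minutes and immunostain in 0.05% saponin, avoiding alcohols and Triton, which damage droplets. Finish with 1 µg/mL BODIPY 493/503 and Hoechst. Image about nine fields per well at 40x using short stacks, and count an object as a droplet when its rim carries PLIN2. Report PLIN2-negative lipid separately. A reasonable starting rule for a hit is a concentration-dependent increase exceeding three standard deviations of the vehicle wells, confirmed on a second day. Flag wells that lose more than 20 to 30% of their nuclei, because toxicity itself can induce droplets, and check unstained treated wells for compound fluorescence.

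PLIN2 can appear to ring lysosomal lipid in macrophages loaded with a cholesterol derivative, though this is unsettled and may not apply to hepatocytes. Check by co-staining the chloroquine control and your first hits for LAMP2. If the same objects carry both rings, keep LAMP2 in the assay and exclude them from the droplet total.

If phospholipidosis also needs reporting, add LAMP2 staining or give LipidTOX Red phospholipidosis reagent during treatment. Some compounds will produce both responses. Nile Red on the plate reader is quicker, but cannot reliably separate them, so it is better suited to compound series already known to spare lysosomes. An enzymatic triglyceride assay is a useful independent check on hits, although it needs more cells and does not locate the lipid.

Save the outsourcing budget for electron microscopy of ambiguous inclusions, or lipidomics when the stored lipid class matters.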